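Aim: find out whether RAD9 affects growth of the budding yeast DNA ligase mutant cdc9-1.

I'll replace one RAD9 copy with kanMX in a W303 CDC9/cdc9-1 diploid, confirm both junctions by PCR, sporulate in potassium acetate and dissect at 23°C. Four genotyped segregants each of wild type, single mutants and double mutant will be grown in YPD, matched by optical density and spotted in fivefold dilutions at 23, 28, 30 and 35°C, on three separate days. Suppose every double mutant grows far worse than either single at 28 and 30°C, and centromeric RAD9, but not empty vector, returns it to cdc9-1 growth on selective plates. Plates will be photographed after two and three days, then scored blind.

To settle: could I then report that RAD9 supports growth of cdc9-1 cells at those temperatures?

A weak spot could reflect fewer living cells deposited, slower division or death after plating. Optical density measures scattered light, and ligase-deficient cells can enlarge when their cycle is delayed, so matched suspensions need not contain equal numbers of viable cells. However, the 23°C plate receives the same dilutions and would expose a large starting deficit. Modest differences in cell size are also unlikely to explain a severe defect across fivefold dilutions.

The strains themselves could carry a misleading difference. Transformation may introduce another mutation, some W303 stocks carry rad5-535, and sick segregants can acquire suppressors. Dissection at 23°C reduces selection for suppressors, while agreement among four segregants makes an independently segregating modifier unlikely. A linked mutation or an effect of kanMX on a neighbouring gene could survive that check, but neither would readily explain rescue by centromeric RAD9 and not by empty vector. Selective plates keep the plasmid in the growing population, and the vector comparison accounts for the change of medium.

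The direction of the result also deserves examination. Removing a checkpoint can improve apparent growth when arrest is what holds a mutant back. With insufficient ligase, however, unjoined Okazaki fragments leave damage that needs time for repair. Cells lacking Rad9 may divide through that damage and die as microcolonies, so poorer growth at intermediate temperatures is plausible. Both cdc9-1 genotypes may fail at 35°C, which would not contradict a difference at 28 and 30°C. Spots cannot separate death from slow division or prove the checkpoint mechanism, but the proposed statement claims neither.

The work should go ahead as planned. Given the supposed results, it can be reported with high confidence that RAD9 supports growth of cdc9-1 cells at 28 and 30°C in this background, since the single mutants, independent segregants and rescue leave little risk of another explanation.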